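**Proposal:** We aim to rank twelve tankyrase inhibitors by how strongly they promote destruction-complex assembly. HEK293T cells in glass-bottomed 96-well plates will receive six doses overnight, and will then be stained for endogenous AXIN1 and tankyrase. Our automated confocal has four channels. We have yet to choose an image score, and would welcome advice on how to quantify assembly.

**Review:** Any score will treat proteins gathering as evidence of a working machine, in a host that carries viral proteins from its creation. If one of those builds a depot of the same components, a treatment can increase the signal simply by filling the depot.

HEK293T expresses adenoviral E1B-55k, which can hold AXIN1, APC, DVL2 and tankyrase in a perinuclear aggregate, usually single and 1–4 µm across, without any overexpression. Tankyrase inhibition brightens both of your markers there. A score based on spot intensity could therefore award first place to whichever compound best loads an artificial body.

Not every lab sees prominent aggregates, so give E1B-55k a channel and count them on a pilot plate. Set its threshold on cells lacking it, build a three-dimensional mask, and fill the holes. Classify objects by overlap with that mask, since position is not diagnostic, and inspect the output, since this rule has not been benchmarked. Set the aggregates aside before thresholding dimmer foci, and plot separate dose curves for aggregates, remaining foci and diffuse signal. Then confirm the ranking after E1B-55k knockdown and in an unrelated, E1B-free line.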